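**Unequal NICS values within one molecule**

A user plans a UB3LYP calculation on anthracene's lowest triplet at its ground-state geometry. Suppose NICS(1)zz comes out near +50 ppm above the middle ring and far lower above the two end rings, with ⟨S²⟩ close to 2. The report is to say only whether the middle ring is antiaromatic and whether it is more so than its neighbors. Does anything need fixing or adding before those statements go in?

Use the UB3LYP result and make both statements. Unequal values are expected for this triplet, and neither statement needs a second method.

The choice of method causes trouble when a borderline ring needs a label of its own. In the vertical triplets of anthracene and naphthalene, UB3LYP gives NICS(1)zz values about 10–30 ppm more positive than full π-space CASSCF. Anthracene's end rings can consequently be called weakly antiaromatic or nonaromatic, and UHF makes them weakly aromatic. Labeling those rings calls for a UHF comparison.

This report asks only for the middle ring's label and its rank. UB3LYP, UHF and CASSCF all find that ring antiaromatic, and all put it above the end rings. Whether UB3LYP overstates antiaromaticity or CASSCF understates it makes no difference to either answer.

Complete the ordinary checks and write up the result.

1. Confirm that the job used the ground-state coordinates, zero charge and a multiplicity of three, and that it converged. The supposed ⟨S²⟩ is appropriate for a triplet.
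2. Confirm that the shielding calculation used gauge-including atomic orbitals, with a probe 1 Å above the center of each ring.
3. Check that the z axis is perpendicular to the molecular plane in the orientation used for the output. Otherwise, the zz entry will be the wrong component.
4. Take the negative of the zz shielding at each probe. The end rings should agree with each other by symmetry.
5. Check that the middle ring has the expected large positive value, about +45 ppm or more, and exceeds the end rings.
6. Quote the values as calculated, naming the functional, basis and geometry, since the magnitudes belong to that level of theory.

Then state that, by NICS(1)zz, the middle ring of vertical triplet anthracene is antiaromatic and has more antiaromatic character than the end rings.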